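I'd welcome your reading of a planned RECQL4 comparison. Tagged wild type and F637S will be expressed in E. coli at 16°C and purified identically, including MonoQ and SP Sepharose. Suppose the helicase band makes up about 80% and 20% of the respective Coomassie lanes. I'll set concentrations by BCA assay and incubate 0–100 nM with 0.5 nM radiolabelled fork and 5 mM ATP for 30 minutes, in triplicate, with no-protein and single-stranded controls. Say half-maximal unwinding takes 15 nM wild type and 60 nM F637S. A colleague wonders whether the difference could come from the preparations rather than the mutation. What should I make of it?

At face value, F637S needs four times as much protein to unwind half the fork, which suggests that the mutation impairs the helicase. Identical purification and triplicate reactions seem to support that.

However, the same procedure has produced very different preparations, and BCA measures total protein, including contaminants. For your colleague to be right, the difference in helicase content would have to be about as large as the difference in activity, and in the same direction. It is. At 80% purity, a nominal 15 nM of wild type contains about 12 nM helicase. At 20% purity, a nominal 60 nM of F637S also contains about 12 nM. Coomassie percentages are rough, so a modest difference either way could remain, but the whole fourfold shift is accounted for.

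Your controls would not reveal this. The no-protein and single-stranded lanes show where substrate and product run, while triplicates from one preparation repeat the same concentration error. The low purity might reflect poorer folding or solubility of F637S, but that is a separate question from how well the recovered enzyme unwinds DNA.

Quantify the full-length band in each preparation against a BSA series on the same gel, and repeat the titration at matched helicase concentrations. Ideally, purify the mutant further and compare at least two independent preparations of each protein. Since most of the mutant sample is other material, also take an ATPase-dead variant through the same purification to check that co-purifying E. coli helicases are not contributing.

Your colleague's explanation holds. These numbers give no evidence that F637S reduces unwinding, because both proteins reach half-maximal activity at roughly 12 nM actual helicase.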